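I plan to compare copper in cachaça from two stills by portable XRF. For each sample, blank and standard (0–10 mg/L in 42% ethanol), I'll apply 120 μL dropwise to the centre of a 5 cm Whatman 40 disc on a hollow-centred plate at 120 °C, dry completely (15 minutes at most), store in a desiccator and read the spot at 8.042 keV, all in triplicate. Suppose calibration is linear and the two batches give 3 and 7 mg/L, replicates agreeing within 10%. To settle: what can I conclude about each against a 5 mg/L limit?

Both results fall inside the linear range, and the standards approximate the spirits' ethanol content, so the concentrations can be read directly from the calibration.

Could drying at 120 °C distort them? It would have to remove copper, or move it differently in samples and standards. Copper salts are not volatile at this temperature, so the metal stays on the paper as the water and ethanol leave. Drying rate can affect how far the spot spreads, but every disc gets the same volume, paper and temperature, so that effect is built into the calibration slope.

Allowing the full 10% either way gives roughly 2.7–3.3 mg/L and 6.3–7.7 mg/L. To reach the limit, the lower result would have to rise by about 67% and the higher one fall by about 29%, both well beyond the replicate scatter.

The 3 mg/L batch meets the 5 mg/L copper limit, and the 7 mg/L batch exceeds it.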